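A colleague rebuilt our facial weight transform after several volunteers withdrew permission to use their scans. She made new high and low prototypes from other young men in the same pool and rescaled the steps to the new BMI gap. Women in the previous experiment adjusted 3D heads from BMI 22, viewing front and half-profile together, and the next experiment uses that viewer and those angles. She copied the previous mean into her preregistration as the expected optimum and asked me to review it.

Her prediction is reasonable. I would have objected if the earlier mean had come from frontal photographs, which tend to yield an optimum roughly one and a half BMI units below two-view 3D. Here both experiments present 3D heads in the same way, so there is no format gap to allow for. Replacing the men behind a properly scaled transform ordinarily moves preferred weight very little.

She should register the previous mean unadjusted, with its uncertainty, and collect the data as planned.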